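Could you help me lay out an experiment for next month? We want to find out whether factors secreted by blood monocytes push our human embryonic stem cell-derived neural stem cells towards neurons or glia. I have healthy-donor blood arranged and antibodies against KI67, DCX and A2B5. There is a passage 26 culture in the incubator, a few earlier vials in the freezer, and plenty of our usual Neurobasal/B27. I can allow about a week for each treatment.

The usual plan would be to treat the running culture in your standard medium, but that could give a convincing false negative. Neurobasal/B27 can mask differentiation while KI67 still falls, and by passage 26 the glial response may be gone.

Instead, thaw cells below passage 10 and make KnockOut DMEM/F-12 plus 2% B27 your main recipient medium. Run Neurobasal/B27 alongside it, with a known differentiation inducer in both.

Condition serum-free StemPro neural medium with one million monocytes per millilitre for 48 hours, and check their viability. Give both arms the same batch at 5%, 12.5% and 25% for eight days. Match each dose with cell-free medium incubated identically.

Analyse each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment), adding donor effects. The interactions tell you whether the base changes the response.

Accept flat markers only if they persist across media where the inducer works. These settings have limited support from a single line, so use your first runs to verify them in yours.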